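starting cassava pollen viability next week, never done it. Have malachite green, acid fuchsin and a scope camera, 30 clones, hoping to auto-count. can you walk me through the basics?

Your two dyes make a simplified Alexander stain, which turns filled grains magenta and leaves aborted ones green. For about 100 mL, mix 10 mL of 95% ethanol, 1 mL of 1% malachite green in ethanol, 25 mL glycerol, 5 mL of 1% aqueous acid fuchsin, 4 mL glacial acetic acid and 55 mL water. The usual recipe adds 0.5 mL of 1% orange G, but you can manage without it. Wear gloves and store it in the dark.

Collect mature male buds in the morning, before they open around midday. Males are the smaller, more numerous flowers, and usually open a week or two after the females on the same inflorescence. Aim for several buds from each of three plants per clone. Some clones are male sterile, so record empty anthers separately. If you can't keep up, fix buds in 3:1 ethanol and acetic acid, and move them to 70% ethanol the next day.

Tease the anthers into about 40 µL of stain, remove the debris and lower a coverslip without pressing. Cassava grains are large, often over 100 µm, so support the coverslip on strips of tape to avoid crushing them. Look after 30 minutes. If filled grains stay green, warm the slide gently or leave it overnight.

Photograph at 4× with fixed exposure and white balance, working across the whole coverslip. Aim for 300 grains per plant, pooling buds as needed. In Fiji, threshold to find all grains, apply Fill Holes and Watershed, then run Analyze Particles with a minimum area about half that of your smallest aborted grain. Classify each outline by color, and divide magenta grains by the total.

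Spend the first day on three or four clones, checking the macro against hand counts until they agree within about five percentage points. Glance at the outlines for every clone, too. If small magenta blobs beside grains are being counted, as can happen in grapevine, exclude magenta objects smaller than the smallest filled grains of any clone, keeping the low minimum for aborted ones. Report the result as stainability, since cassava pollen loses function quickly after shedding while still staining well, and confirm important parents by seed set.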